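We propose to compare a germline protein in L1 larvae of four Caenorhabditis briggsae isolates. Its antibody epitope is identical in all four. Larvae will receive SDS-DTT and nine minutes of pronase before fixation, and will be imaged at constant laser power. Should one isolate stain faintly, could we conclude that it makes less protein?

Reviewer's comment: Altered antibody recognition is the obvious objection, but the identical epitope answers it. My concern is that the probe must cross a barrier whose opening is assumed to be uniform. Restricted entry makes a target look scarce or unresponsive. A reagent directed at a transporter's inner face, for instance, inhibits only partly until sufficient detergent admits it to the cell. Your faint isolate might merely have admitted less antibody.

In C. elegans, strains with no reported cuticle defect need anything from 7 to 30 minutes of pronase, and occasionally even that fails. The reason is unknown, and for C. briggsae this is only a suspicion. Please pilot all four isolates, sampling every few minutes to see whether they break up at different times. Stop each tube when fragments and single cells begin increasing, and confirm that an antibody to an unrelated internal protein stains all four before interpreting faintness.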